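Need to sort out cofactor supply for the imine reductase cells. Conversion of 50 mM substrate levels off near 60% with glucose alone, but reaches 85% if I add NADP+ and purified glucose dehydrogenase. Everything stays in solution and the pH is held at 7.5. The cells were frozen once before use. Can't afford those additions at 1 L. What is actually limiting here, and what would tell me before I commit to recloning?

My best bet is NADPH regeneration, with freezing making the cells leaky so that they lose cofactor and metabolise glucose poorly. Adding both supplements together doesn't tell you which is missing, though, and recloning won't replace lost NADP+.

Run 1 mL reactions with fresh and frozen cells at equal loading, each with glucose alone, plus NADP+ (0.2 mM), plus GDH, and plus both. Use 100 to 150 mM glucose and sample at 1, 4 and 24 hours.

If fresh cells work alone, just skip freezing. If GDH alone rescues conversion, coexpression is worthwhile, although mixing in separately grown GDH cells may be enough. If NADP+ alone works, the cofactor pool is limiting, so titrate down to 0.02 to 0.05 mM, which may be affordable. If both are needed, combine GDH cells with that low dose, or try fresh cell lysate as a cheap source of cofactor.

Also spike stalled reactions separately with glucose, the supplements or more cells. A restart with glucose means you only need to feed it. A restart only with cells suggests enzyme inactivation. If nothing works, test for inhibition by adding 30 mM product at the start. Should substrate or product be harming the cells, feed the substrate gradually or run at 25 to 30 mM.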